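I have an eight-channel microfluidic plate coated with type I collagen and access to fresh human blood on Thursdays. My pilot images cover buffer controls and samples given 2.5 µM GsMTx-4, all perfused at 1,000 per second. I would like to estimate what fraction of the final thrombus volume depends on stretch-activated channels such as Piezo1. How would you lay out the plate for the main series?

The usual layout gives half the channels buffer and half GsMTx-4, but it mixes two drug actions. Besides inhibiting stretch-activated channels, 2.5 µM GsMTx-4 weakens P2X1 calcium signals by roughly 40%. P2X1 promotes thrombus growth in whole blood, so your fraction could come out too high.

Give two channels each to buffer (C), GsMTx-4 (G), 1 µM NF449 (N), and NF449 plus GsMTx-4 (NG). Keep the solvent equal and use one donor per plate. Thirty seconds of peptide pretreatment is enough.

The last two conditions answer your question, because NF449 shuts off P2X1 in both. Average the duplicates and compute 100 × (1 − NG/N), the percentage of the remaining volume that GsMTx-4 removes. Report 100 × (N − NG)/C too, as the share of untreated volume.

Verify complete blockade first in washed platelets with Fura-2, external calcium and 0.32 U/mL apyrase. With NF449 present, the response to 10 µM α,β-methylene ATP should disappear.

Finding NG below N shows an action beyond P2X1, but naming Piezo1 requires genetic support.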